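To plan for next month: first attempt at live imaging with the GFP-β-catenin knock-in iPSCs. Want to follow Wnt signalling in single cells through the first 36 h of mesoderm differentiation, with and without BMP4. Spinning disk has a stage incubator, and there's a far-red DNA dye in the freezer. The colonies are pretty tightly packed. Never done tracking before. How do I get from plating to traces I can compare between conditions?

I'll track nuclear GFP using a separate nuclear marker, and pilot first, since segmentation and phototoxicity are the likeliest problems. Far-red DNA dyes can damage cells over 36 h. If mine is SiR-DNA, I'll try 100 to 250 nM, but DRAQ5 is too toxic. The fallback is H2B-mCherry in 10 to 20% of the knock-in cells, which also makes packed colonies much easier to track.

I'll plate single cells on Matrigel-coated, glass-bottomed wells at about 30,000/cm², removing ROCK inhibitor after 24 h. Both conditions go on one plate, alongside a CHIR positive control, untagged cells for background and an unimaged well to check differentiation. If my induction medium contains CHIR, it could mask BMP4-induced Wnt, so I'll include CHIR-free wells.

After warming the stage for an hour, I'll record a 2 h baseline, then induce. Starting settings are 40x, autofocus, five planes 2 µm apart and low laser power every 10 minutes.

I'll segment with StarDist in TrackMate, allow divisions and check tracks by hand. Shrinking the masks and measuring the mid-nuclear plane keeps bright junctional GFP out. Then I'll subtract background, drop mitotic frames and normalise to baseline.

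I'll compare onset, peak and area under the curve across three differentiations, noting distance from the colony edge, which affects BMP4 responses. If tracking fails, per-frame nuclear measurements still give population curves.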